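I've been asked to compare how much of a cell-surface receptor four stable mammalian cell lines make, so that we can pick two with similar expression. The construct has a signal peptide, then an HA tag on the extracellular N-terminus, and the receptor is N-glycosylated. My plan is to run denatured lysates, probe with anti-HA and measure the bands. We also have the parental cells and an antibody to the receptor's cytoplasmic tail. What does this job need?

The tag faces outward, so it travels through the secretory pathway while the receptor matures. That matters because, on denaturing blots of an HA-CLIP-tagged M3 muscarinic receptor variant from HEK293-derived cells, a Roche anti-HA antibody misses the predominant, mature, N-glycosylated form and shows only a weaker, faster band. I can't assume my receptor behaves that way, but if it does, I would be matching lines on a minority of their receptor.

So I'll first run identical samples of all four lines on duplicate blots, with parental lysate on each. One blot gets anti-HA and the other gets the tail antibody. I'll disregard anything that also appears in the parental lane, then compare which bands are present and their proportions within each lane. A clean HA band alone would only tell me that the receptor is expressed.

If the bands and proportions agree, I'll keep anti-HA. If anti-HA loses or under-represents a band, I'll choose the lines with the tail antibody, at loadings that a dilution series shows to be linear.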